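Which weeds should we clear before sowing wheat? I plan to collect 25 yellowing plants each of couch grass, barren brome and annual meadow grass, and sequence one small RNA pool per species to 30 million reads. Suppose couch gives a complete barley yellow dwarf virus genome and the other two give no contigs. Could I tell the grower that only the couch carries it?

No. A grass pool can give no contigs at that depth while most of its plants are RT-PCR positive. The couch result offers no reassurance about the others: even within a species, pools with similar proportions of positives can differ a thousandfold in viral reads. My bet is on some infected plants yielding hardly any viral small RNA, rather than on healthy leaves diluting the signal.

Make 75 separate extracts, hold back tissue, and pool aliquots. Run RT-PCR on all three pools for each virus seen in any of them, alongside a positive control and an extraction blank. Sequence the bands, as grass sequence can mimic the expected size. Wherever a pool is positive, test its 25 plants and give the positive fraction with a binomial interval. That describes your yellowing plants, not the whole field.

I would believe a sequence-confirmed brome positive over an empty library. If fresh extracts failed to repeat it, I would change my mind and suspect contamination. Keep all three weeds on the grower's list until you have screened them.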